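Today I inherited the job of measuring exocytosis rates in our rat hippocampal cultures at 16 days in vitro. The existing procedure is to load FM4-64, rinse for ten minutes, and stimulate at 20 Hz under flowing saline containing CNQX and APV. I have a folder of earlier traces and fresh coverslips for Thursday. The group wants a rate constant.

I need each fusion to shed its dye before retrieval, and flow cannot guarantee that, because FM4-64 lingers in membranes. If only half escapes, I will report about half the real rate.

On Thursday I will add 1 mM Captisol, a β-cyclodextrin scavenger, to the rinse and keep it running through baseline and stimulation. Rinsing alone would miss dye exposed during the train. Labs disagree about this effect, so I will also test faster-dissociating FM2-10 with Captisol on sister coverslips. If it destains faster, I must improve clearance before fitting anything.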